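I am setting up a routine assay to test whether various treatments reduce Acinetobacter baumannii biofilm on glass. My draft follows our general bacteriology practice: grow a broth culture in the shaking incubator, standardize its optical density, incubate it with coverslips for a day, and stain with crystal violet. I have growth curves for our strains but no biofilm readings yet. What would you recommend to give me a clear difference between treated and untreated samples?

The most valuable edit is to make that first broth culture static. Standardizing density seems to give every inoculum a fresh start, yet cells that were shaken go on to make much less biofilm, leaving little for a treatment to reduce.

1. Grow a fresh colony in low-salt LB for about 24 hours at 37°C with no agitation, always in the same vessel and volume.
2. Resuspend at harvest and dilute directly into fresh medium to an OD600 of 0.05.
3. Add 3 mL per well to a 12-well plate holding upright 18 mm coverslips, and incubate for 24 hours at 37°C.
4. After treatment, dry the glass, apply 0.04% crystal violet for 20 minutes, wash, dissolve the dye in 33% acetic acid, and measure absorbance at 600 nm.

How much you gain is less certain than the direction. For each strain, try at least three independent starters each way, matched in age and inoculum density, and take the ratio of their blank-corrected signals. Check that the scatter is well below the reduction you hope to detect.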